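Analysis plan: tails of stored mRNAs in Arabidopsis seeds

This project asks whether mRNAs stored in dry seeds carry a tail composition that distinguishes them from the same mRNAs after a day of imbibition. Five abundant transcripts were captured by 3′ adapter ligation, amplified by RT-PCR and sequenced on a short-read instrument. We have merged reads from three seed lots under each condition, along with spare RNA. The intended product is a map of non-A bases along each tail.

A feature will be interpreted as seed biology only if it also appears in a library made another way. Adapter-anchored amplicons may greatly exaggerate uridine next to the UTR, and all three seed lots would share that distortion. Evidence for this comes from few transcripts and may not carry over to plants, so we will test it directly and apply no numerical correction.

1. We will prepare ribodepleted RNA-seq libraries from the spare dry and imbibed samples, seeking several dozen reads across each tail junction. That is enough to tell a common base from a rare one, though subtle differences will need more.
2. We will check each UTR boundary against the genome, so that templated U is not scored as tail.
3. For each method, we will divide the U count at every position by the number of tails extending that far.
4. For each transcript and condition, we will compare whether non-A bases occur, how often and where, showing the raw counts.

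Direct RNA sequencing can examine deeper positions, although scattered U calls may be homopolymer errors. Features seen only in amplicons will be marked as possibly technical and assigned no role in storage.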